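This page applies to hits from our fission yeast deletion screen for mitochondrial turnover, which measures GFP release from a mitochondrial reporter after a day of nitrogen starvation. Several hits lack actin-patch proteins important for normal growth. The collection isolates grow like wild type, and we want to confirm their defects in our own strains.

Unexpectedly healthy library mutants may carry suppressors selected during passaging, so expect sick remakes.

1. Spot library, parent and fresh deletion strains at permissive and high temperatures. Sensitivity confined to fresh deletions suggests suppression without proving it.
2. Measure fresh strains' survival early and late in starvation, because this warning comes from budding yeast. Keep the usual endpoint if they survive.
3. If they die, deplete the protein acutely and validate a readout within the first few hours, since prolonged depletion may also kill. Larger cultures cannot help, because death distorts cleavage.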